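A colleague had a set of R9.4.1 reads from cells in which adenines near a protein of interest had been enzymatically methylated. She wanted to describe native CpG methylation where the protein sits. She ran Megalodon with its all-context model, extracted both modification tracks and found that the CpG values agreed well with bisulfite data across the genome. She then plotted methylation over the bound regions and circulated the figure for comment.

Most people would start with the same model, since one run delivers both tracks. Unfortunately, its CpG calls deteriorate badly where 6mA is close by, and those are the regions in her figure. The genome-wide check offers little reassurance because it is dominated by DNA with little label.

She should regenerate the CpG track with Nanopolish or nanoHiMe. Both use hidden Markov models that hold up on labelled DNA, even though Nanopolish ignores 6mA altogether. From Guppy high-accuracy basecalls and minimap2 alignments, she can run `nanopolish index` and `nanopolish call-methylation`. The methylated fraction is then the number of calls with log-likelihood ratio ≥ 1.5, divided by the number with absolute ratio ≥ 1.5.

The label needs its own pass, ideally with nanoHiMe in windows near 50 bp and a cutoff tuned against an IgG control. Read names and positions will reunite the tracks.

This advice has had little independent testing. She should repeat her bisulfite check for bound and unbound regions separately, adding mean signed differences to reveal any bias.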